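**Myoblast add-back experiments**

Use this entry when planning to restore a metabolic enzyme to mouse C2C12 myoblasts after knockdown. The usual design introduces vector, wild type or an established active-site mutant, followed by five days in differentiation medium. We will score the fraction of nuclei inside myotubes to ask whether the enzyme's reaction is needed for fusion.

1. **Clone at least one mutant disabled by a different mechanism.** A single change at an activator contact is a candidate. This step matters most, because one failed mutant may not speak for the rest. With RNase L, apparently inactive Y312A restores suppression of prostate cancer cell migration while catalytic-dead R667A doesn't. That single precedent hasn't been shown to generalize, so compare yours side by side with the usual three constructs.

2. **Assay abundance and activity in C2C12 cells.** Scarce protein can explain failure, and leftover activity can explain rescue. Replace rescuing mutants that still turn over substrate.

3. **Delete the catalytic domain, preserving whole interaction domains.** Look for fusion restored to the wild-type level above vector. Failure is inconclusive, since truncation can remove other functions.

4. **Retest a working fragment in knockout myoblasts.** Enzyme surviving the knockdown could otherwise be helping.

5. **Record the conclusion.** When every mutant fails, enter a catalytic requirement as the working hypothesis. When a mutant rescues without measurable activity and the deletion rescues the knockout, record that fusion doesn't need the reaction.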